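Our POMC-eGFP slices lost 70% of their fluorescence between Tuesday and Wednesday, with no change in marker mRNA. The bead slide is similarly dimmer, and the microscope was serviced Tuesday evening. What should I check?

Check the microscope first. The beads dimmed too, so the service almost certainly changed the light path or settings, and your slices are probably fine.

The likeliest cause is a reset setting or something left in the wrong position. Compare the metadata from Tuesday's and Wednesday's images for objective, excitation power, exposure, gain, binning and bit depth, plus pinhole and detection window on a confocal. Reload Tuesday's settings, then look for what the software may not record, such as a neutral density filter, a partly closed aperture diaphragm, a DIC analyser, the wrong filter cube or a beam splitter sharing light with the eyepieces.

Next is reduced excitation from a poorly seated light guide, a misaligned lamp or laser, or recalibrated power. Reseat the light guide if it's accessible, but leave laser alignment to the engineer. After that, consider a dirty objective, a moved correction collar or a misaligned pinhole, which often make beads look blurred or lopsided as well as dim.

The quickest way to separate these is to measure blue excitation power at the objective and compare it with an earlier reading or the service report. Low power points to the illumination side, and normal power points to detection. Without a meter, image the beads in another channel and with another objective. Loss in green alone implicates that source or its filters, loss with one objective implicates that lens, and loss everywhere suggests a shared component.

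If half an hour doesn't find it, send the engineer the before and after bead images, ask exactly what was changed and request a return visit. Imaging a slice on another microscope will let you keep working meanwhile.

Avoid turning up the power to compensate, as that hides the fault and may bleach the slices. Once the beads are back to baseline, reimage Wednesday's samples if you can, and don't pool raw intensities from before and after the service.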